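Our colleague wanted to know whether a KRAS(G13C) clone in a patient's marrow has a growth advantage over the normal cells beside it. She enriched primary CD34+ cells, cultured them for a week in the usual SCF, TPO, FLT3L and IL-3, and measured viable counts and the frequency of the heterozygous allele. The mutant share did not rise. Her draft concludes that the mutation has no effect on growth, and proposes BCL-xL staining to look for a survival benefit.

The conclusion should be restricted to the medium she used. In iPSC-derived progenitors, this allele can improve cycling and survival in SCF plus FLT3L but reduce yield when IL-3 is supplied. Her cocktail could thus conceal an advantage. That pattern is inconsistent across laboratories and is not established in primary marrow, so she must test its direction herself.

She should split the sample equally among SCF plus FLT3L, the same with IL-3, and the complete cocktail. At the start and on day seven, she should calculate total cells as viable events × beads added / bead events. For diploid heterozygous cells, twice the allele frequency in the viable fraction gives the mutant share, and hence each genotype's count. She can then divide mutant fold expansion by wild-type fold expansion and see whether IL-3 pushes that ratio below one in independent cultures.

BCL-xL staining would describe only the survivors and cannot demonstrate a population benefit. EdU and Annexin V/7-AAD assays, with sorted fractions genotyped and dying cells retained, would address cycling and death directly. None of this establishes behavior in the patient.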